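A microbiologist would naturally assume that loosening bacterial surfaces with EDTA helps a fluorescent wall-binding probe find its targets. Yet some species that normally label go dark, possibly because EDTA removes the binding sites or metal ions needed for binding.

Similarly, a botanist makes rice leaves transparent to see more fluorescent cells, but after brief fixation may see fewer, possibly because the fixative penetrates poorly. In both cases, a loss during preparation passes for natural absence.

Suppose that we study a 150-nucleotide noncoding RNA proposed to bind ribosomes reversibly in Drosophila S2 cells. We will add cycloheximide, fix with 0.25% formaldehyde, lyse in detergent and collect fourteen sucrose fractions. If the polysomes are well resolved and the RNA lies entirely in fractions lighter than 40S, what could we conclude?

Again, something delicate must outlast a treatment that can erase it while sparing tougher structures.

| Case | Treatment | Still visible | Vulnerable |
|---|---|---|---|
| Bacteria | EDTA | Cells | Probe binding |
| Leaf | Clearing | Tissue | Fluorescence |
| S2 cells | Lysis and spin | Polysomes | RNA contact |

We could not conclude that the RNA is free in cells, since association may be underestimated. The cases share a pattern rather than a chemistry, and whereas EDTA can be omitted, our separation cannot. The contact must be secured beforehand.

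A labile RNA can need about 2% formaldehyde for 10 minutes at room temperature, far above customary doses. For fly cells this is only a suspicion, so test 0, 0.5, 1, 2 and 3%. Quench with glycine and sonicate on ice, five times for 10 seconds, which fixed polysomes should survive. If RNA was being shed, its share at 40S and heavier should climb. Allow the peaks to broaden, and choose the plateau or the highest dose giving efficient lysis.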